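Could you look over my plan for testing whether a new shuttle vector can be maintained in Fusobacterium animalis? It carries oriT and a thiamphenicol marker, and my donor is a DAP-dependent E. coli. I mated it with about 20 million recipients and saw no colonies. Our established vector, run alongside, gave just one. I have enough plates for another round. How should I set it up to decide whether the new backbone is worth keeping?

Counts like these arise because untreated F. animalis yields only 10^-8 to 10^-7 transconjugants per recipient, so even a functional vector can leave your plates empty. Use several billion recipients per vector. Give the recipients alone 15 minutes in 12% (vol/vol) ethanol, wash it out, and then add the donor. Efficiency may rise about fourfold, whereas 15 minutes at 42°C is unlikely to help. Evidence covers only one strain, so include replicated untreated controls and compare survival and total colonies. Judge the new backbone once the established vector reliably gives dozens.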